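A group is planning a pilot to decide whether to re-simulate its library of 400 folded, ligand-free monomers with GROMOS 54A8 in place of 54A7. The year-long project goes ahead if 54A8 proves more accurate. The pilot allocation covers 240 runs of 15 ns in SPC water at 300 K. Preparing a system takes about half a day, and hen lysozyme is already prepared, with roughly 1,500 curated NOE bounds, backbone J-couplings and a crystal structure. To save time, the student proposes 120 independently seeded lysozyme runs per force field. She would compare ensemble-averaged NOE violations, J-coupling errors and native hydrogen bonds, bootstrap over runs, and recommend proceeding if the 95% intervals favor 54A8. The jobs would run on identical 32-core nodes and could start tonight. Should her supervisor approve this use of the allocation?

We should first ask whether these runs could distinguish the force fields at all. The changes in 54A8 mainly concern charged groups, and lysozyme has plenty, so a difference is plausible. Runs of 15 ns will miss slow rearrangements, but they can reveal local changes in salt bridges and hydrogen bonds, which is reasonable for a pilot. The NOE bounds and couplings provide experimental comparisons, and identical nodes leave no hardware concern.

Now consider what the interval means. A bootstrap works when the resampled units represent the population we want to describe. Our decision concerns 400 proteins, but every unit here is another trajectory of the same one. With 120 seeds per force field, we could measure a tiny lysozyme advantage very precisely while learning nothing about how that advantage varies between proteins. The 1,500 bounds do not help with this, since they all belong to one structure.

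Could lysozyme stand in for the rest? That would require the force field effect to be nearly uniform. Lysozyme is strongly positive and braced by four disulfides, and altered charge interactions could affect an acidic or more flexible protein differently. We do not know that the ranking would reverse, but this pilot could never tell us.

That leaves the time saved. Twelve proteins with ten runs per force field use the same 240 runs, and preparing eleven more takes about five and a half working days. Each protein's estimate becomes noisier, but we gain the variation that matters, at little cost beside a year's work.

The supervisor should decline the lysozyme-only plan, and we can be very confident of that. We should run about twelve proteins with good NMR data, spanning the library's charges, sizes and folds, and base the decision on paired force field differences with the interval calculated across proteins.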